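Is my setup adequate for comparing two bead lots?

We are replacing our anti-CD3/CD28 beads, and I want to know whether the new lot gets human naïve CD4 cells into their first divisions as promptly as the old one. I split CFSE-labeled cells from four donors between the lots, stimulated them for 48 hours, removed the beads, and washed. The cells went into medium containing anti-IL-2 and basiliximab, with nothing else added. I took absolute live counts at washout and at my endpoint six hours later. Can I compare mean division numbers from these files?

CFSE peaks form because each division splits a cell's dye between two daughters. The histogram records the history of whichever cells are alive at harvest, so it is most trustworthy when the starting families are still well represented.

That becomes a concern when briefly activated human naïve cells spend days under IL-2 blockade. They die of deprivation, leaving too few to establish where division finally stops. For that measurement, you would supply roughly 30 U/mL IL-2 along with both blockers, which preserves cells without appreciably lengthening the burst.

Your endpoint is six hours after washout. Deprivation has had little time to remove cells, and your question requires no late plateau. The antibodies-only cultures are suitable, and you can analyze them as they stand.

First, exclude debris, doublets, and dead cells, using the same gates for both lots. Locate the undivided peak with labeled, unstimulated cells and number the generations from zero.

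Second, obtain the absolute live count N_i for each generation i. Divide it by 2^i to get C_i, the number of founding cells that those descendants represent.

Third, add up the C_i values and compare the six-hour total with the washout total. This ordinary recovery check catches pipetting errors and losses during replating.

Fourth, calculate Σ(i × C_i)/ΣC_i at both times to get mean division number. Because you care about entry into division, also calculate the fraction of founders that have divided, 1 − C_0/ΣC_i. Expect low values this early.

Finally, subtract the old lot's result from the new lot's within each donor. Judge those differences and their uncertainty against your lab's acceptance margin, treating donors as the independent replicates.

Describe the outcome as division completed by 54 hours after activation began. The cells have not finished dividing by then, but it is an appropriate measure of how promptly they started.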